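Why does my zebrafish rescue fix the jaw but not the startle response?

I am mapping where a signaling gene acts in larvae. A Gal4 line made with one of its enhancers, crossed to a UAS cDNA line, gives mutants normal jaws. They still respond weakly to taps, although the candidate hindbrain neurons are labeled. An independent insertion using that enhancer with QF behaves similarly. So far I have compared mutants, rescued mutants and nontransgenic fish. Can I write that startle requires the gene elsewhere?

Best answer: Not yet, because you have not tested fish carrying only a driver. The added enhancer fragment might weaken startle by itself while leaving jaws alone. Both lines contain it, so changing activator and insertion has not excluded this. The evidence comes from a single fly fragment, and you will need to check whether it applies in fish.

Run the tap assay on larvae with normal gene function, each driver at the rescue copy number, and no effector. Include driverless siblings and rescued mutants. If both drivers impair startle, suspect the enhancer and treat the failed rescue as uninformative about location. Another enhancer in the same vector, at the same site if feasible, helps exclude vector effects.

Then rescue using an unrelated gene's enhancer, with the original fragment absent. Verify that this driver is harmless alone and reaches hindbrain cells expressing your gene. Full recovery, together with a defect after knockdown there, supports action in those cells.

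If the original drivers test normal, investigate coverage, timing, dose, isoform and background.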